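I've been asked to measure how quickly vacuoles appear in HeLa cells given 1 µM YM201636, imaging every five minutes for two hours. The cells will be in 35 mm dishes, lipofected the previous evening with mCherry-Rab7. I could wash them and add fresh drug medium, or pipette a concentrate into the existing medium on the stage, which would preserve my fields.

The second route puts the drug into everything left from the previous step. A compound that dissolves in clean medium needn't stay dissolved in a used mixture, and a rate means little if I don't know the concentration behind it.

My used mixture would contain transfection reagent, with which YM201636 has been seen to precipitate readily. I don't know why or how much I'd lose, but onset would look too slow. Eventually seeing vacuoles wouldn't clear me, as even 100 nM produces mild ones given four hours.

So I'll wash at least three times with about 2 mL of warm complete medium, controls included, and choose fields in the last wash. Then I'll replace it with freshly diluted drug and start timing. I'll check for particles against a transfected vehicle dish, and compare mock-transfected with untransfected cells. Crystals or a weaker mock response will mean repeating with more washes.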